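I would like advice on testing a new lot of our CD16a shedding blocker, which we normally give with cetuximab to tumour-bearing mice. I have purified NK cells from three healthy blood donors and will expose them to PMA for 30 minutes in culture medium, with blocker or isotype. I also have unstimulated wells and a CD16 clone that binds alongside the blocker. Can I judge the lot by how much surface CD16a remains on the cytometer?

Yes, you can. Surface staining becomes a doubtful guide to shedding inside tumours, where prolonged receptor engagement and cytokines may change synthesis and internalisation enough to hide a blocker's effect. Your cells are purified from healthy blood and stimulated for just half an hour. They have no tumour exposure, and the rapid loss caused by PMA is dominated by cleavage, so the straightforward reading applies.

Preincubate the cells with blocker or isotype, then add PMA or vehicle. Include your previous lot as a reference. After 30 minutes, chill the plate and stain in the cold. Gate live CD3⁻CD56⁺ singlets without using CD16, and set positivity with a fluorescence-minus-one control.

For each donor, confirm that PMA lowers the CD16a⁺ percentage in the isotype wells. Then calculate protection as (PMA with blocker − PMA with isotype) / (unstimulated − PMA with isotype). A good lot should protect about as well as the reference, and should also reduce soluble CD16a in the supernatant. If staining falls just as far as with isotype while the reference works, suspect the lot.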